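PstI can nick one strand of a mismatched site that it cannot cut through. If a repair nuclease has nicked the other strand nearby, the DNA breaks into exactly the fragments that are scored as successful repair. I hadn't realised that unrepaired molecules could be counted that way.

My other reading concerned arginine chromatography. Unwashed glass vials add a peak almost on top of arginine's, probably from something the surface releases, so dilute samples read high. In both assays, a second source lands where the answer is expected and gets added to it.

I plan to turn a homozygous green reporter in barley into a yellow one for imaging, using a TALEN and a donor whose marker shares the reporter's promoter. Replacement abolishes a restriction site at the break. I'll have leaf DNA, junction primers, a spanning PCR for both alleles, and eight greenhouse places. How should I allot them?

I too would be identifying something by where its bands fall, and any other route to those bands will inflate my count. My donor can assemble the junction from its own parts and settle elsewhere, and leaf changes may miss the germline. Half-cut plants with correct junctions could therefore waste all eight places. No blank will fix this, since the misplaced junction is real DNA in that plant.

The useful ranking comes from sparse barley experience, and I couldn't have deduced it. I'll take fully resistant plants with any junction first, oversized included, because losing both sites probably reflects the early, vigorous cutting behind heritable replacement. Half-cut plants get what remains. Then I'll genotype twelve selfed offspring each, looking for the junction without the original allele.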